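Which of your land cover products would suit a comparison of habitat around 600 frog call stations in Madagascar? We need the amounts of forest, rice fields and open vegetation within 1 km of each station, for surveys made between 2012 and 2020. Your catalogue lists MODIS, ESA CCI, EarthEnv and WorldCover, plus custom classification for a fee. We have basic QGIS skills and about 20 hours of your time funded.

I'd use WorldCover 2020 as the base and spend some of the funded hours on rice, which none of the four products maps as its own class. Its 10 m pixels can pick up narrow valley paddies and forest fragments, but rice may appear as cropland, grassland or wetland, and tree cover includes plantations and some regrowth.

The other catch is the date, since forest at a 2012 station may have gone by 2020. The free Hansen Global Forest Change layer gives year of loss at 30 m, so you can flag those stations and restore forest cleared after each survey.

I'd divide the 20 hours roughly like this:

- Allow four to prepare the layers and extract percentages for all 600 stations.
- Use six to check about 40 varied buffers against imagery from near the survey date, in Google Earth Pro.
- Keep eight for correcting rice and forest loss.
- Leave two for a QGIS handover and methods text.

The alternatives suit different needs:

- ESA CCI is annual at 300 m, so it is better if broad change through time matters most, but it gives only about 35 pixels per buffer and misses small paddies.
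- Custom classification is worth the fee if rice is your main question and the check shows cropland is a poor stand-in. Seasonal flooding in Sentinel-1 radar helps identify paddies from about 2015, but get a quote, as it would probably exceed your hours.
- MODIS at 500 m and EarthEnv at 1 km are too coarse here, and EarthEnv predates your surveys. Its scores also mix cover with agreement among source maps, so they can't be read as amounts of habitat.

In QGIS, buffer the stations in the appropriate UTM zone (mostly 38S or 39S), run Zonal Histogram, and convert the counts to percentages, combining grassland and shrubland as open vegetation. Have coordinates, survey years and any field notes on rice ready at the start. Stations under 2 km apart will have overlapping buffers, so allow for site clustering in the analysis.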